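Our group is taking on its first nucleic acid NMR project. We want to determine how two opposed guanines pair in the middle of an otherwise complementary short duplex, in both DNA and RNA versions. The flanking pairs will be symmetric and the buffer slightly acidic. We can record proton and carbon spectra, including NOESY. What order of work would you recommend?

Your spectra will reflect every conformation the pair visits, and interconversion can smear its signals. Mismatches like yours can give broad aromatic and NOESY peaks with two upfield iminos. They are probably Hoogsteen pairs in which the guanines take turns being syn, leaving one imino bonded and one exposed. Reading weak NOEs as anti and visible iminos as bonded could therefore mislead you.

1. Compare mismatch H8 and H1′ lines with the stem's before interpreting any NOE.
2. Record imino and aromatic spectra across several temperatures, all well below melting.
3. Take a short-mixing NOESY where H8 looks best. An H1′–H8 NOE clearly stronger than the stem guanines' indicates syn.
4. If the lines remain broad, try replacing one mismatched guanine with N1-methylguanosine and look for a downfield C8. Use 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4.
5. Compare modified and unmodified iminos at 10°C, since the methyl could force syn. Nearly unchanged remaining peaks support a pre-existing state.

Reserve anti–anti for sharp, full-intensity peaks with weak NOEs and anti-range C8 shifts.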